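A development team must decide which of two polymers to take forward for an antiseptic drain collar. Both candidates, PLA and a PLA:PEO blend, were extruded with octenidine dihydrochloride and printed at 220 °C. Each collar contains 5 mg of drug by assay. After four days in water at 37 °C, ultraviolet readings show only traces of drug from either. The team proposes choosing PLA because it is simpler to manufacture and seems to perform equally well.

Release readings arise from two events: drug must escape the polymer, and it must dissolve in the surrounding liquid. Either can limit the result.

**Question 1. Do the readings justify the choice?**

They do not. Heating near 220 °C can leave octenidine sparingly water-soluble yet still antimicrobial. Water may then show almost nothing both for a polymer that retains its drug and for one able to release nearly all of it.

**Question 2. How should the collars be tested?**

Above all, establish sink conditions for the processed drug.

1. Heat drug to mimic extrusion, then printing, for example at 220 °C for five minutes.
2. Mix 20 g Tween 20 with 980 g water and measure the heated drug's solubility S in it at 37 °C.
3. Give each weighed collar 20 mL, or more if needed to satisfy V ≥ 3M/S, where V is volume and M is drug content. Here, 20 mL requires S ≥ 0.75 mg/mL.
4. Shake at 37 °C and 100 rpm, with parallel vessels of water and simulated wound fluid.
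5. Replace 1 mL with warm medium at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours.
6. Read the samples at 280 nm with standards in each medium and drug-free collars as blanks. For HPLC, confirm that heated and unheated drug give matching peaks.
7. Calculate the released fraction as (CₙV + vΣCᵢ)/M, where Cₙ is the current concentration, v the sample volume and ΣCᵢ the sum of earlier concentrations.
8. Extract the spent collars to close the mass balance.

**Question 3. How should the results guide selection?**

High release in Tween suggests that water was limiting. Low release in both, with recoverable drug inside, indicates polymer retention. Tween probably overstates wound delivery and may also wet the polymer, so weigh the wound fluid results and test antimicrobial activity before choosing. Evidence for the heating effect is limited, and comparing heated with unheated powder in water will check it.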